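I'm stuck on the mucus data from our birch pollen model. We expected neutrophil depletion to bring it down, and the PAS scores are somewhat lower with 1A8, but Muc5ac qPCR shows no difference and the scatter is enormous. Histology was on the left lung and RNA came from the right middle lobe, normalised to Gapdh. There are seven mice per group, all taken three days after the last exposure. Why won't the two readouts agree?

Most likely, qPCR noise is hiding a modest effect, if there is one. Allergen reaches lobes unevenly, and Muc5ac comes from the larger airways, so each sample's airway content matters. PAS also measures stored mucin, including Muc5b, which can persist after transcription falls by day three.

First check RNA integrity and whether Gapdh Ct values vary with group. Then rerun the cDNA against Hprt and Rplp0, adding Foxj1 to gauge airway content, and Clca1. If Clca1 scatters with Muc5ac, suspect sampling or exposure rather than the assay.

Stain your existing blocks for MUC5AC and quantify blind, per length of basement membrane, in matched airways. If that shows no difference, depletion may do little here. If mucus is lower, count eosinophils before crediting neutrophils, since some can express Ly6G in allergic lung and be lost with 1A8. If they fell too, compare with an anti-CCR3 arm. Next time, homogenise the whole right lung, add a 24-hour harvest and confirm depletion by cytospin.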